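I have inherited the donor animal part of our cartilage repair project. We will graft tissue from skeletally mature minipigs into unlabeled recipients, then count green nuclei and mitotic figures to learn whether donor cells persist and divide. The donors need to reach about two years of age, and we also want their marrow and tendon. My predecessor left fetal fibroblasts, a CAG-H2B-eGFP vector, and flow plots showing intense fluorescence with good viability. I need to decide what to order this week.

My hardest requirement is a healthy two-year-old donor, and the viability plots cannot speak to that. Pigs with strong CAG-driven H2B-eGFP may start life normally, then develop tremor, ataxia and hind limb lameness from around three to five months. I could lose them to neurodegeneration long before their cartilage matures. Free GFP is tolerated, but would not mark the chromosomes I need to see.

The suspect is the amount of histone fusion. That is not settled, and I have no safe cutoff for picking a dimmer CAG colony. A single copy at ROSA26 is untested for this purpose, and a good location cannot make the protein harmless. I will use a heterozygous beta-actin knock-in, which supports healthy breeding pigs. Roughly half the brightness is plenty for counting.

I need a Cas9 guide in the ACTB 3′ untranslated region that leaves the coding sequence, stop codon and native polyadenylation signal alone. I also need a circular repair plasmid carrying the encephalomyocarditis virus internal ribosome entry site, then porcine H2B-eGFP, with about 1 kb of homology on either side. Before ordering, I will check that no promoter, second polyadenylation signal, drug selection cassette or intact guide target has slipped in.

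I will book the sorter for about four days after transfection and prepare enough fibroblasts for a yield near 2%. Single-cell colonies get PCR with primers outside the arms to show both junctions and a surviving wild-type allele. Uniformly labeled heterozygotes go forward to nuclear transfer, and extra brightness earns no priority.

I will log gait in founders and progeny far past month five before increasing numbers, and request brain, spinal cord and muscle histology on any affected animal. Matings will be to wild types, giving about half carriers, as homozygotes are an unknown.

Before grafting, I must see GFP matching DAPI in frozen cartilage, marrow and tendon. Our paraffin blocks will lose fluorescence, so anti-GFP antibody goes on the order too.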